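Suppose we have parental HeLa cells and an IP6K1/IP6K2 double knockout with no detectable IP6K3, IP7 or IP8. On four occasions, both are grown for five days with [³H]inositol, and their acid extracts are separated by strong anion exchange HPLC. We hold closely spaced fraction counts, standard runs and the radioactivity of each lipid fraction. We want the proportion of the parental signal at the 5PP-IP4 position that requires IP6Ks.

Counts scale with cell material and label uptake, so first divide each peak by its sample's lipid counts.

The counter registers everything eluting at a position. The parental signal is therefore W = P + U, where P is IP6K-dependent 5PP-IP4 and U is unidentified co-eluting material. Reporting W as P overestimates it.

Complete kinase loss removes P. If U is unchanged, the knockout signal is K = U. With R = K/W, it follows that

P/W = (W − K)/W = 1 − R.

Calculate this within each experiment, then average. P can dominate even in untreated cells, giving a steep fall that stops above baseline.

Now let the window also include the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which has size A in parental cells and rises by D in the knockout. The apparent share becomes

(P − D)/(P + U + A).

The numerator shrinks while the denominator grows, so a large loss can vanish. The two peaks must therefore be located with standards and integrated separately.

Any rise in U also subtracts from the numerator, making 1 − R an underestimate. Support for this pattern is limited to one line and separation method, so R must be measured for these cells.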